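Can a reading be high for the wrong reason?

In cell extracts, a fluorescent probe reports its target by tumbling more slowly once bound. Leftover DNA and RNA raise the reading with no target present, probably through viscosity, so the extract appears to contain extra protein.

In genome maps, stretches that rarely recombine can seem enriched for Neanderthal ancestry, suggesting favourable selection. Their longer inherited segments are probably just easier to find. The mechanisms differ, but both totals include an uninvited contribution.

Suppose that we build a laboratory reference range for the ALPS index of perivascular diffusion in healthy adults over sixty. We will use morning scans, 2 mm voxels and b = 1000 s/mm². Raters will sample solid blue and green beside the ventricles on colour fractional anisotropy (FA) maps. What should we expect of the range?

This range rests on a ratio that cannot tell sources of diffusion apart. Any extra source lifts a baseline, and widens it if individuals differ. Left–right axons are our counterpart to nucleic acids or long segments. Expect a range that is too broad and, on limited evidence, roughly a tenth higher than with crossings avoided. Someone with few crossings could look abnormally low.

Crossing fibres inflate ALPS even where colour is pure and FA normal, so build the range as follows.

1. Calculate λ2/λ3, the middle tensor eigenvalue divided by the smallest.
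2. Black out the colour map above about 1.8, fixing the cutoff once pilots show that it darkens known crossings and spares coherent tracts.
3. Place 2 × 2 voxel regions in both bands of each hemisphere, avoiding black and lesions.
4. Report this range beside one from independent placement on the ordinary map.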